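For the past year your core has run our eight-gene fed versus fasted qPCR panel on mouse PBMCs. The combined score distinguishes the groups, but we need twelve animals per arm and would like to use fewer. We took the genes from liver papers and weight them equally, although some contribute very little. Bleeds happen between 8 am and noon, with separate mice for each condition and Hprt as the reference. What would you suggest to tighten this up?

The biggest gain will probably come from using each mouse as its own control. Bleed it once fed and once fasted, about two weeks apart in randomized order, provided a survival bleed yields enough RNA. Alongside that, I'd make three changes.

- Rebuild the score from the past year's data. Rank genes by fasting difference divided by within-group standard deviation, and keep the three or four most consistent, since weak genes add noise. Look closely at any PPARα targets: in mouse PBMCs after a 24 hour fast, Cpt1a and Slc25a20 can stay flat and Plin2 can fall. This may not hold everywhere, so check each direction in your own data. Equal weights on standardized, direction-matched values are usually more robust than fitted ones. Test on experiments left out of the selection so the gain isn't exaggerated.
- Narrow bleeds to one hour, alternating conditions and fixing the fast length. Between 8 am and noon, both circadian phase and time since the controls last ate are drifting.
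- Add two references, such as Tbp and Ppia, after confirming their stability. Any noise in Hprt enters every gene's value and can carry straight into the score.

Start with the reanalysis and archived cDNA, which cost no animals. Sample size scales roughly with variance, so a 30 percent lower standard deviation at the same effect would take you from twelve per arm to about seven, even without pairing. If few of the liver genes hold up, test that cDNA for Srebf1, Insig1 and Scd1, which tend to fall as insulin drops. Beyond those, a small PBMC sequencing experiment is the best way to find replacements.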